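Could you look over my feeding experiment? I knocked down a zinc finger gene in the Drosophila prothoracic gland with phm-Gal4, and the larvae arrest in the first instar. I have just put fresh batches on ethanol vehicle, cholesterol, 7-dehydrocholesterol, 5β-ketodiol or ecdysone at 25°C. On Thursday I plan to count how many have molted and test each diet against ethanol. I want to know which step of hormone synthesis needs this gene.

Keep the vials until day 5 and record the furthest instar reached. Surplus cholesterol or 7-dehydrocholesterol can drive one molt in most larvae even when many enzymes are weakened, so beating ethanol at the second instar locates nothing.

Using third-instar fractions, calculate (precursor − vehicle)/(ecdysone − vehicle), provided ecdysone itself rescues well. Values near one mean full rescue. If cholesterol gets there and development completes, suspect uptake or trafficking. A sudden jump between successive compounds brackets the last limiting step. A steady climb suggests a pathway-wide reduction, which you should check against ring gland transcripts.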